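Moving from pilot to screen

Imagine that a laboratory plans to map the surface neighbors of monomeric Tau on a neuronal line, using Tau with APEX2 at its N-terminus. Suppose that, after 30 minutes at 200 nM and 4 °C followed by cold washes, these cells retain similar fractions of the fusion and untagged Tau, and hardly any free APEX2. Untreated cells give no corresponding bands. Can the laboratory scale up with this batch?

Yes. A large enzyme on Tau's N-terminus can prevent cell binding, as is known for APEX2 on neuroblastoma cells, so a new project would normally begin with a C-terminal fusion. What qualifies any bait, however, is its behavior on the cells to be screened. This one matches untagged Tau and exceeds the free enzyme under matched conditions, so it has plainly kept its ability to bind. No redesign is needed. The laboratory should run the screen with the existing batch and label a parallel sample with free APEX2.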